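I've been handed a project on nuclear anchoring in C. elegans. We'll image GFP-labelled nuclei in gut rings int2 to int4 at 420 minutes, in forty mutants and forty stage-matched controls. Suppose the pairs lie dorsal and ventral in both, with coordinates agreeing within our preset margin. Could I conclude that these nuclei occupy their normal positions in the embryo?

Normal location can be false comfort when it stands in for a more demanding event. Actin cones in fly testes can advance on schedule without wrapping the sperm in membrane. Here, dorsal and ventral nuclei can mask almost complete failure of ring rotation, which has to be judged from membrane boundaries, midlines and left/right identity.

But that error needs a further step between what I see and what I claim, and I have none. Nuclear position in the embryo is itself the outcome. I'll measure the GFP coordinates as planned and, if they agree, report that these nuclei are normally placed in the embryo at that stage.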